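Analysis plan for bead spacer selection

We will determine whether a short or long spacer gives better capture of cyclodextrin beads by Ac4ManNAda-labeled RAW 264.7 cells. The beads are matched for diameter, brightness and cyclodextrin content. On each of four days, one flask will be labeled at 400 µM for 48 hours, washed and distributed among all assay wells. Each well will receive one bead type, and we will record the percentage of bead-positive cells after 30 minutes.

We will compare the spacers directly, paired by day. Adamantane labeling activates these macrophages, so tag-only and sugar-only controls matter when a difference between labeled and unlabeled cells is attributed to recognition. Here, each day's wells all come from one labeled flask, so the groups have no difference in prior activation, and those controls are unnecessary.

We will average replicate wells, subtract short-spacer from long-spacer capture for each day, and report the mean difference with a 95% paired t interval. If the interval excludes zero, we will select the better-captured bead.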